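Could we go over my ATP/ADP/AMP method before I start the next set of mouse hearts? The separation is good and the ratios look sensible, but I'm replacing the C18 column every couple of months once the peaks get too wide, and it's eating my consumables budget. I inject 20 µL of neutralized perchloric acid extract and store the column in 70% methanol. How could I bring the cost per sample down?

Your best saving is probably a guard cartridge, since residual protein, lipid and fine precipitate from heart extracts usually foul the column inlet. The separation itself can stay as it is.

1. Fit a matching guard and a 0.5 µm inline filter, and change the guard when peaks widen by about 20%.
2. Clarify extracts after thawing. Assuming you neutralize with KOH or potassium carbonate, perchlorate keeps precipitating in the cold, so leave them on ice for 30 minutes and spin cold at 15,000 g for 10 minutes. Check that the pH is 6 to 7, because overshooting attacks silica.
3. If you use phosphate buffer, flush with 10 to 20 column volumes of 5 to 10% methanol before storage. Your 70% methanol is fine, but switching directly can precipitate salt.
4. Try injecting 5 to 10 µL, provided AMP remains quantifiable.

Pressure history is the quickest clue. Broadening with rising pressure suggests fouling or salt, whereas steady pressure with falling retention suggests silica or bonded phase damage. For that, stay at or below pH 6.5 and 25°C, or choose a hybrid silica C18 next time.

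Before buying another, try rescuing a retired column. If the manufacturer permits, backflush it to waste at half flow with 20 column volumes each of 5% methanol, methanol and isopropanol, then return through methanol and 5% methanol to buffer.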